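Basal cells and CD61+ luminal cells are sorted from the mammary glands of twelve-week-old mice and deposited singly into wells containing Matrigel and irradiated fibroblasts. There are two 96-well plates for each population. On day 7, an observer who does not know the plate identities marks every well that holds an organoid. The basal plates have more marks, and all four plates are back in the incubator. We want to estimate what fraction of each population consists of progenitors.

Start with how a well earns a mark. Its founder must grow, and the clone must become large enough to see. If p is the progenitor frequency and s is the chance that a progenitor's clone is visible, inspection finds p × s of the wells, plus any visible structures lacking progenitors.

Comparing marks therefore assumes that s is equal in both populations. However, luminal clones tend to be smaller, so expect to miss about half the productive luminal wells and few basal ones. Equal frequencies can look twofold different, however well the observer is blinded.

We need a test that works on unseen clones, which means replating for colony-forming cells (CFCs).

1. Keep the visual scores and leave the cultures unfixed.
2. Harvest every well separately, including those that look empty. Apply 5 mg/ml dispase for 60–90 minutes at 37°C, then 0.25% trypsin/EDTA for 3–4 minutes, and pipette to dissociate.
3. Transfer each harvest to adherent culture with irradiated fibroblasts in mammary colony medium containing serum and EGF. Use 5% oxygen and 10 µM Y-27632 to avoid underdetecting basal CFCs. Plate all of a small or unseen clone and a known fraction of a large one.
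4. Count epithelial colonies after 6–7 days. Any colony makes the source well positive.

Two separate quantities follow. Frequency equals positive wells divided by assayed wells. Output per clone equals colonies divided by the fraction plated. Give its median and distribution, since it spans orders of magnitude.

Cross-tabulate marks against positives to measure s for each population, rather than assuming a twofold correction. Because an undivided founder could yield one colony, repeat the comparison requiring several.

This frequency describes cells that yield CFCs after culture, which may awaken latent potential. Pre-existing activity needs a colony assay of freshly sorted cells, and stem cell claims need transplantation.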